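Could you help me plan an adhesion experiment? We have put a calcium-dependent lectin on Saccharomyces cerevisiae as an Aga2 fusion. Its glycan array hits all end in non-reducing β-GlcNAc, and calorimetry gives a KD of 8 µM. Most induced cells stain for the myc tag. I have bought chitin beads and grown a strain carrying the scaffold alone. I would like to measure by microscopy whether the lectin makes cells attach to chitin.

The step that matters most is partially digesting the beads with chitinase before adding cells. Your lectin needs chain ends, and each long chitin chain has just one of the right kind, which may be buried in crystalline material. At your affinity, a cell needs several simultaneous contacts. Beads that have only been rinsed can therefore show no specific adhesion despite excellent display.

1. Wash the beads out of their storage solution and set some aside untreated.
2. Treat the remainder with mixed endo- and exochitinases, for example from Trichoderma viride. Internal cuts generate new ends. As an unvalidated starting point, try 0.1–1 mg/mL at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes.
3. Wash each sample thoroughly, since released GlcNAc and diacetylchitobiose can compete at micromolar concentrations.
4. Stain both strains fluorescently and suspend them in binding medium containing 10 mM CaCl₂. Mix cells and beads 3:1, pairing each strain with each preparation, including the untreated one.
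5. Add 1 mL medium to 200 µL of mixture, invert, and incubate for two minutes. Invert again, allow ten seconds for settling, and remove the supernatant. Repeat this wash once.
6. Count about ten comparable fields per condition and calculate attached/(attached + free). This describes only the cells remaining after washing.
7. Adopt the gentlest digestion that clearly separates your strains and leaves the beads whole.

Expect heavy coating only where lectin cells meet digested beads, and check that free GlcNAc reduces it. Do not count cell clumps as adhesion, since the yeast may bind their own wall chitin. In a separate aliquot, 25 mM EDTA should disperse calcium-dependent clumps.

The evidence for this approach is narrow, and end exposure is inferred. Your untreated beads will show whether digestion matters for your lectin and supplier.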